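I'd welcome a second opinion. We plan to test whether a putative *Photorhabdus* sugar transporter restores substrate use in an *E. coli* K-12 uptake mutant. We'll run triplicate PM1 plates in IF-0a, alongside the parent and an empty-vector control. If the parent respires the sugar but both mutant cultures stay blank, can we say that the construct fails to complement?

Blank wells can mislead when the fluid common to them all suppresses the organism. That is reported for *Photorhabdus* in IF-0a, and its tested strains also cannot use inorganic nitrogen, which is why it gets ammonium-free M9 with Casamino Acids or mannose.

Those problems require *Photorhabdus* cells, though, and yours supplies only a gene. The respiring organism is *E. coli* K-12, which uses ammonium and is routinely profiled in IF-0a. Keep the standard fluid and score each curve against its plate's negative control. With the parent positive and the mutants consistently negative, you can report that this construct doesn't restore respiration of that sugar under your conditions.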